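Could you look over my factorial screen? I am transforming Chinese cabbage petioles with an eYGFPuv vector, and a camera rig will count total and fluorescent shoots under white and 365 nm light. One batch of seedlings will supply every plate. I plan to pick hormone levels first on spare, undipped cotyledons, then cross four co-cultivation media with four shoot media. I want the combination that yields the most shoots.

Split the seedling batch, because your design starts after the stage where tenoxicam helps. Germinate half on 50 µM tenoxicam and half on solvent, then keep all downstream plates free of it. Expect perhaps a third more shoots from pretreated donors, and no improvement from putting it in either later medium. That estimate is tentative, so replicate the sowing three times.

Choose hormones on dipped cotyledons instead, testing your usual NAA and several higher doses with cytokinin fixed. Infection lowers shoot production and raises the NAA optimum, so undipped spares would mislead you.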